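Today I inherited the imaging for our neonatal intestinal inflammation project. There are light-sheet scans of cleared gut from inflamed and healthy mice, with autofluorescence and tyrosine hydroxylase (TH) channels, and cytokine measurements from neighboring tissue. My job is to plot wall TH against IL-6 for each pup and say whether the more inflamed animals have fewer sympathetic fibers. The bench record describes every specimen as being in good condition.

Before correlating anything, I need to know that each TH value covers the same layers. Outer muscle can come away with the myenteric plexus while the specimen looks fine at the bench and nearly fine on screen. If inflamed gut peels more readily, damage alone could produce my correlation. A fixed outline on autofluorescence could miss that, and could also enclose intensely stained nerves arriving from the mesentery.

With group and IL-6 concealed, I'll do the following.

1. I'll generate whole-segment 3D surfaces from both channels in Imaris.
2. I'll color the layers separately and examine every face for ledges where muscle gives way to exposed submucosa.
3. With TH on, I'll verify both the myenteric and submucosal plexuses, opening slices wherever I'm unsure. Faint staining in intact layers stays, since it could be the biology we're after.
4. I'll crop to complete wall and drop any segment that has none.
5. I'll delete incoming bundles by following their paths from outside, because an intensity cutoff might take plexus as well.
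6. I'll remove lumen and mucosa, where gut contents and dopaminergic cells add unrelated signal.
7. I'll apply this mask to the original TH channel and divide summed intensity by mask volume.

Afterward I'll review each mask in 3D, check whether one group lost more tissue, and shift the boundaries slightly to see whether the correlation holds. These exclusions rest on anatomy and a few examples, so I'll also plot untrimmed values to gauge their effect.

I must confirm matched positions and shared processing, too. Ileum can be about twice as bright as duodenum, and separate runs can differ by half again or more.

Finally, intensity can fall within a day, apparently because axons contain less enzyme. Before writing "fewer fibers," I need fiber length from the same masks.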